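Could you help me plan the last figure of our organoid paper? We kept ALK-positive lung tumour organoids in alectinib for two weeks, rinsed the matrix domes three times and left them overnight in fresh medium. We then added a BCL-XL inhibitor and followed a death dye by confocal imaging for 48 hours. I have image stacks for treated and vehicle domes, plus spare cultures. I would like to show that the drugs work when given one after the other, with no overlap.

First find out whether ALK was active during those 48 hours. Its phosphorylation can remain suppressed after alectinib leaves the medium, so your sequence may have acted as a combination.

Repeat your exact rinse on spare domes. Harvest on days 0, 1, 3, 7 and 15, which covers dosing and readout. Blot phospho-ALK and total ALK beside untreated organoids and organoids kept on drug. With r as the phospho/total ratio, recovery is (r_washed − r_on-drug)/(r_untreated − r_on-drug). Phospho-ERK and phospho-AKT cannot stand in, because bypass signalling can restore them while ALK stays off. Evidence on recovery time is thin, so rely on your own blots.

At the earliest recovery, image the BCL-XL inhibitor with and without alectinib, alongside untreated, continuously treated and freshly rinsed organoids. Recheck alectinib tolerance too, since it fades off drug. Killing of still-tolerant organoids with active ALK supports your claim. If tolerance and killing vanish together, the question stays open.

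Until then, write "sensitive in inhibitor-free medium one day after washout" and note that ALK suppression may persist.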